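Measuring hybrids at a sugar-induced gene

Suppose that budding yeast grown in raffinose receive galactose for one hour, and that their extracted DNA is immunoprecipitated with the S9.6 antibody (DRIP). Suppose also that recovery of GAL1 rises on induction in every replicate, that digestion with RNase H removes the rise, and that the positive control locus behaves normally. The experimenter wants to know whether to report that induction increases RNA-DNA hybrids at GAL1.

An induced gene calls for a second assay when DRIP comes up blank. This happens at yeast HSP104 after 15 minutes of heat shock, where DRIP shows no increase but crosslinked immunoprecipitation of tagged RNase H1 does, probably reflecting real hybrids.

In the GAL1 example, DRIP is already detecting its target. The increase is reproducible, and its loss on RNase H digestion identifies it as RNA-DNA hybrid. There is no missing signal to account for. Keep DRIP, present percent input beside the digested controls, and report that hybrids increase on induction.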